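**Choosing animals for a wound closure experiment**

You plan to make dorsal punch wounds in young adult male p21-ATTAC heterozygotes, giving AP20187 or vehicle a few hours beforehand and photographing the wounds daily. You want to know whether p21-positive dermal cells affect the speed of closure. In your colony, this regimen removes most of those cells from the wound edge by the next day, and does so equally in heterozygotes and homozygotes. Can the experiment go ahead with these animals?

Keep your heterozygotes and run the experiment as planned. Genotype becomes a concern when depletion is unknown, since a single 2 mg/kg dose 3 hours before wounding delays early closure in young male homozygotes without significantly affecting heterozygotes. Your regimen already depletes both genotypes well and equally, so rebreeding offers no gain in clearance. Closure results differ between labs, so measure your own on days 1–3, with routine p21 staining in a separate cohort 24 hours after dosing. Randomize the animals you have to drug or vehicle and proceed.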